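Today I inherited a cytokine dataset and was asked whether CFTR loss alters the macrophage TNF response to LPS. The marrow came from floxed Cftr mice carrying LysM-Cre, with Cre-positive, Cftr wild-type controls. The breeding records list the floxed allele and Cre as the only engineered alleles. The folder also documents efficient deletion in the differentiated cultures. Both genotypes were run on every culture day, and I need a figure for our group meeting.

I will compare the genotypes as planned, treating each mouse as one replicate. I would hesitate if these were gut-corrected donors, because their FABP-hCFTR transgene supplies macrophages with human CFTR even when the mouse gene is disrupted. These animals carry only the floxed allele and Cre, so they have no human copy to express. Deletion has already been measured in the relevant cells, and the controls account for Cre.

I will average the technical wells, model log TNF with genotype and culture day, and plot individual donors beside the estimated ratio and its confidence interval.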